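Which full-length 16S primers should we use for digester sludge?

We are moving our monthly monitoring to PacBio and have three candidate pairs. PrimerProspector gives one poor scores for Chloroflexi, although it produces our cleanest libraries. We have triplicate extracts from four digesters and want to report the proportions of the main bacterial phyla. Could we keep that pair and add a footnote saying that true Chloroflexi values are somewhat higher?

Check all three pairs against group-specific qPCR on the same extracts, looking for too many reads as well as too few, before writing that footnote. It could have the direction backwards.

Long reads still come from a competitive PCR. A group's read share equals its starting share multiplied by its amplification relative to the community average. Chloroflexi could come out high if your lineages match better than the database entries, or if their mismatches are tolerated while their neighbours amplify worse.

1. Score each pair against a current database using both weighted scores and plain mismatch totals. The plain totals may follow sequencing more closely, so keep both predictions for comparison.

2. Sequence the same triplicate extracts with every pair, using the annealing temperature and cycle number intended for monitoring.

3. Run qPCR on those extracts for Chloroflexi, other flagged or dominant groups, and total bacteria, preferably with two total assays. Use plasmid standards, and check efficiencies and melting curves. Divide group copies by total copies to obtain each qPCR share.

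4. Divide read share by qPCR share. This is the deciding comparison. A ratio above one by more than replicate variation indicates excess, and a ratio similarly below one indicates deficit. Examine all groups together, since one inflated group depresses the others, and calculate the rank correlation between the two sets of shares.

5. Classify the reads in each length peak before tightening size selection, because unexpected lengths can be real organisms.

6. Choose on qPCR agreement, richness at equal depth, reproducibility and few organelle reads. Since qPCR has its own biases, take important disagreements to a mock community or shotgun sequencing.

The evidence for such reversals is thin and supplies no correction factor for your system. Mismatches near the 3′ end can still cause real losses, especially with strict annealing.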